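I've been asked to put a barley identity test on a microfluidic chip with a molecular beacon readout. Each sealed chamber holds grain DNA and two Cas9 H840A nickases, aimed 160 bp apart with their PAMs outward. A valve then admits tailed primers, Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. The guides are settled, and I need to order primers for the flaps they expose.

What will each primer bind in round two? Cas9 stays in the chamber, and Klenow apparently cannot push it off, so each first copy ends before the opposite flap sequence. Flap-only primers would give me linear copying at best.

I'll keep about 16 flap-binding bases, without fussing over their melting temperature (Tm), and extend each 3′ end inward past the protospacer until that overhang alone has a nearest-neighbor Tm above 50 °C. It must hold unaided while gene 32 protein weakens pairing. That cutoff is empirical, so I'll try several lengths on the chip.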